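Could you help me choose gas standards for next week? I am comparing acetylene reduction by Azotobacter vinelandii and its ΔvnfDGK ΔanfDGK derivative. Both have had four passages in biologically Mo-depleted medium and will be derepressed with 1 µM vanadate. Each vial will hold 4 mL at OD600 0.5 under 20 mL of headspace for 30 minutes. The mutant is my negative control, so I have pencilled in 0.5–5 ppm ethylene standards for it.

Calibrate for parent-level output from both strains. The mutant accumulates NifDK and keeps its vanadium cofactor genes, so its NifDK plausibly runs on FeV-co.

Plan on about 1.7 nmol ethylene/min/mL at OD600 1. Headspace ppm ≈ 25 × rate × OD600 × culture mL × minutes / headspace mL, giving roughly 130 ppm. Bracket that, then adjust after a pilot, since the evidence is limited.

Expect about 0.6% ethane (0.8 ppm) from either strain, so ethane cannot prove that Vnf or Anf proteins are responsible. Use cell-free vials for background.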